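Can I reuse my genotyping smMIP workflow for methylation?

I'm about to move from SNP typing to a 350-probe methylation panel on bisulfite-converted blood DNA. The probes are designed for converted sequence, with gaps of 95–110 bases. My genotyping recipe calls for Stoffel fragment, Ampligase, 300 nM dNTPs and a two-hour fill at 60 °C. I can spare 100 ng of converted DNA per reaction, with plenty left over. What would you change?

Most people would keep the recipe, then add more dNTP if the yield looked weak. That can backfire. On converted DNA, this enzyme pair can return proportionally fewer insert-bearing reads at 500 nM than at 5–50 nM.

Start with 50 nM, and change your incubation too, since either a two-hour fill or capture at 60 °C more than halves the best insert fraction. After denaturing, hybridize your 100 ng for an hour at 54 °C and an hour at 50 °C. Add preheated fill mix and leave it for 16 hours at 50 °C.

Experience with dNTP levels is mixed across labs, so run that program in duplicate at 5, 50, 300 and 500 nM. Sequence all eight, as empty circles inflate concentration readings. Anything with under five bases between the arms is empty. Downsample to equal depth and compare insert fraction, unique on-target molecules and coverage.

If low dNTP improves insert fraction alone, try size selection. If all eight are poor, redesign the probes. Otherwise, switch to the low level if it wins, or keep 300 nM if it holds its own.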